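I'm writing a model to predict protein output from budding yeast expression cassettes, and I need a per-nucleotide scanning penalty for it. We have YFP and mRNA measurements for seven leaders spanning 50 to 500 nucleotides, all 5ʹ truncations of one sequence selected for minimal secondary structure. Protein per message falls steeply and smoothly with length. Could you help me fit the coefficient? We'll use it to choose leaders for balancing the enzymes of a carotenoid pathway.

First establish that the slope belongs to length. Selecting against structure can enrich C-rich motifs reported to repress initiation. They accumulate steadily in a nested series, so even an excellent fit could describe motif dosage and fail on your pathway leaders. Your truncations also changed the cap end, potentially altering recruitment.

1. Plot counts of C-rich motifs and A-rich tracts against length. If they rise together with it, regression cannot reliably separate the effects.
2. Rebuild with a common start context and first 45 nucleotides, inserting length between them. Exclude repressive motifs and upstream start codons everywhere. Disallowing consecutive cytosines is an untested substitute for a motif list.
3. Optimize for low pairing and varied short subsequences, evaluating each complete mRNA.
4. Add an independently designed leader at one length, plus a stable hairpin far from the cap to check dependence on scanning.
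5. Verify transcript starts, then fit log protein per mRNA against length.

Expect roughly a halving across your range, as a provisional guide from one reporter. Investigate anything much steeper with same-length replacements. Treat the final coefficient as an empirical length cost, since scanning may not limit the rate.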